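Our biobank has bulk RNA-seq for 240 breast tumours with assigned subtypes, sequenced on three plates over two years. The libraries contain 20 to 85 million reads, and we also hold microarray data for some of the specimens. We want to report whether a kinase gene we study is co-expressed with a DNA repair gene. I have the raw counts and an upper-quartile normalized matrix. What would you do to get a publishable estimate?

Most people would correlate the two normalized rows, but a single divisor per tumour cannot fix genes whose counts are out of proportion to library size. The remaining trends can produce a strong correlation or bury one, especially if depth changed between processing periods.

I would begin by testing all normalized genes against log library size, taken from filtered raw counts, whatever the PCA shows. Around 95% of Spearman coefficients should be within ±2/√240, or ±0.13. Inspect scatterplots for your two genes as well.

If there is appreciable dependence, run RUV-III on the log raw count matrix Y. For every subtype and plate combination with at least 12 tumours, average the top three and bottom three libraries by size into a replicate set. Make similar sets across plates. Remove each set's mean, and let α hold the leading k right singular vectors. Select negative controls carrying technical variation but little biology. Their centred values Yc and loadings αc give W = Yc·αcᵀ(αc·αcᵀ)⁻¹.

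Estimate your correlation from Y − Wα, using the lowest k that removes the dependence and retains the subtypes. Then verify it on your microarrays.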